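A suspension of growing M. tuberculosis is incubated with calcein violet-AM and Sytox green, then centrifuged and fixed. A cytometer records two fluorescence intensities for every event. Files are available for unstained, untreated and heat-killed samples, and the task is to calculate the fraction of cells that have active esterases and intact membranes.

An unstained cell's green signal is its autofluorescence, A. A stained, intact cell gives A + B, where B is background Sytox. A damaged cell gives A + B + D, where D comes from dye reaching its DNA.

A boundary based on unstained cells tests whether the signal exceeds A, which B alone can achieve. Detecting damage therefore requires a boundary beyond A + B, drawn around the live cluster in the dual-stained, untreated sample. Heat-killed cells show where D places the dead population. For calcein, the question is simply whether esterase product raises fluorescence above background, so the unstained threshold serves.

It follows that the calcein-only percentage is 100 × (events inside this polygon) / (all bacterial events).

One might multiply the expected result by loading and retention efficiencies and predict 60–70%. However, nearly all healthy cells load and remain positive through fixation, so expect about 90–95%, with 0–5% Sytox-only. Values of 60–70% arise instead when ageing cells gain Sytox while keeping calcein.

These ranges are empirical and rest on H37Rv alone. Test other strains using young cultures mixed with known proportions of killed cells.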